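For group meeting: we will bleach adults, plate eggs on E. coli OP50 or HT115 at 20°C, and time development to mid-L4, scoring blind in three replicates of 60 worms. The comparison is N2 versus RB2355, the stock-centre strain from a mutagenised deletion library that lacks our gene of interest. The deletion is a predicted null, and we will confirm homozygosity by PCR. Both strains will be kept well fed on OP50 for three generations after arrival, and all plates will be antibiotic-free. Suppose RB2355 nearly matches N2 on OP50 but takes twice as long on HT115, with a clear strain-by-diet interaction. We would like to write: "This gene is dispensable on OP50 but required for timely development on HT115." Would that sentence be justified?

The sentence attributes a difference between two strains to one gene, so both the difference and the attribution must hold.

The difference would be well supported. Three well-fed generations address inherited effects of starvation, antibiotic-free plates remove a drug effect, and blind, replicated scoring limits observer error. Bleached eggs vary in age by hours, which cannot explain a delay of about two days. General sensitivity to bleach should also show on OP50.

The attribution needs more. Comparing a mutant with N2 isolates a gene when the strains are otherwise essentially identical, as after precise editing or extensive backcrossing. RB2355, however, comes from a mutagenised library, and no outcrossing is described. Such strains can carry hundreds of other variants, some of which alter proteins. PCR confirms the intended deletion but says nothing about these, and three generations of selfing will not remove variants that are already homozygous.

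Near-normal growth on OP50 might seem to show that the background is harmless. Yet the proposed claim is itself that a mutation can be silent on OP50 and damaging on HT115, and any other mutation in the strain could behave that way. The bacteria belong to different E. coli lineages and differ nutritionally, so a second lesion affecting metabolism or feeding could give exactly the same interaction. Every replicate would reproduce it, because every replicate shares that lesion.

The deletion must therefore be separated from its background. Backcrossing would help, but closely linked variants would tend to travel with it. An independent null made in N2 tests the claim directly: the same HT115-specific delay would implicate the gene, whereas normal development would point to something else in RB2355.

The sentence is therefore not yet justified. The result would support "RB2355 develops nearly normally on OP50 but is markedly delayed on HT115." The plan should be to make a CRISPR null in the laboratory's N2, run it through the same assay, and name the gene as required only if the diet-specific delay recurs.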